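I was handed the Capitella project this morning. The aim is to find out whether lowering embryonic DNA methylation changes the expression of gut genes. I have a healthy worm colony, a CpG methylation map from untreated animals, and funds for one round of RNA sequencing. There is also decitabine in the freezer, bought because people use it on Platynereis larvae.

I cannot assume that one annelid's drug suits another, since decitabine halts cleavage in Owenia. Deformities won't guide me either, because 5-azacytidine can cause them without demethylating. I'll compare inhibitors and solvent across three crosses, including zebularine at 10–100 µM and GSK-3484862 at 5 µM, which works well in Nematostella but needs checking in annelids. I'll measure global loss by enzymatic methyl sequencing and keep the lowest consistently effective dose that spares gastrulation and patterning. Zebularine may give me only a few percent, so I'll set replication after seeing the loss.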